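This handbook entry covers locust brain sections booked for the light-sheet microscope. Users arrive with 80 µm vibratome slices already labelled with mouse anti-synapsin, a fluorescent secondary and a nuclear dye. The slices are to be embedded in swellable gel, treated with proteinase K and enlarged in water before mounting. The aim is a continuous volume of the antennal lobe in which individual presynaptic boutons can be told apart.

Book the microscope at least four days later than usual, because the gels should be stained again after digestion.

1. Anchor overnight in 0.1 mg/ml Acryloyl-X, polymerize, and digest overnight in 8 U/ml proteinase K at room temperature. These treatments cost fluorescence, and threefold swelling dilutes the remainder 27-fold on any microscope.
2. Wash thoroughly in PBS, so that leftover protease cannot attack fresh antibody.
3. **Repeat the primary** at its original strength and duration, here 1:50 for two days at 4 °C. Digestion can leave usable epitopes, and may make them easier to reach.
4. **Wash and repeat the secondary** at 1:250 for two days at 4 °C. It can label both new primary and retained fragments of the old, which can substantially brighten boutons.
5. Wash, then expand through six 15-minute water changes. Postponing the staining until after swelling has no clear advantage.

Support for the gain is qualitative and comes from honeybee. On your first locust, therefore, also image a once-stained gel and one never given primary, at identical settings. Drop the repeat if it only raises background.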